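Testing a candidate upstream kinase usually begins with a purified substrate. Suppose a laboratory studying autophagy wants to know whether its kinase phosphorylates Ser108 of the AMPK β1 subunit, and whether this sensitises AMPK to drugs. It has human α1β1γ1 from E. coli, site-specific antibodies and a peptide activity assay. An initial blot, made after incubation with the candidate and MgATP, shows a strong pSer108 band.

That band may predate the reaction. Wild-type AMPK autophosphorylates during bacterial expression, so expect more than half of the site to be filled already. Kinase-dead α1-D141A removes this background but cannot report activation.

A more useful substrate is α1-C176S, in which serine replaces the cysteine two residues after the conventional Thr172. It emerges without detectable pSer108, needs no phosphatase treatment and remains activatable. Evidence for this is limited to bacterially expressed α1β1γ1, so check each preparation.

First, blot it beside untreated wild-type. Total α1 and β1 should match, neither should show pThr172, and only wild-type should show pSer108. Use CaMKK2-treated wild-type as a positive control. Confirm function with A-769662 plus AMP.

Next, incubate the mutant and MgATP with the candidate, with ULK1 as a reference, or without added kinase, initially for 30 minutes. Look for pSer108 appearing without pThr172, then compare activation by 20 μM A-769662. Because kinases can modify other AMPK sites, attribute any gain to Ser108 only if adding β1-S108A abolishes it.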